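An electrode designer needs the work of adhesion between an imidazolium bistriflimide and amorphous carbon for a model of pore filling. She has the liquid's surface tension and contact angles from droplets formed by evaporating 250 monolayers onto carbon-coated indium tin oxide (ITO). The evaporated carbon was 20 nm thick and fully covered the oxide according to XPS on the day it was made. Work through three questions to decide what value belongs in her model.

Such angles arise as liquid accumulates on a coating that it can also lift or displace. By roughly 200 monolayers, some droplets may be standing on uncovered ITO, whatever XPS showed earlier.

**1. Can she calculate adhesion immediately?**

She cannot. The relation W = γ(1 + cos θ), with surface tension γ and contact angle θ, describes whichever surface the droplet touches. Exposed ITO would probably raise θ and lower W, although the size of the error is unknown.

**2. How can she establish what lies under the liquid?**

She should examine the gaps between droplets by SEM at 20,000–100,000× for oxide grains and retracted carbon, comparing them with undosed references. AFM steps near 20 nm would support damage. Her own images must decide, since the dose limit is approximate.

**3. What should enter the model if the coating has opened?**

She needs new angles from a lower dose series, such as 25, 50, 100, and 150 monolayers. She should calculate W only below the onset of damage and away from coating edges, noting whether the droplets may rest on a wetting layer.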